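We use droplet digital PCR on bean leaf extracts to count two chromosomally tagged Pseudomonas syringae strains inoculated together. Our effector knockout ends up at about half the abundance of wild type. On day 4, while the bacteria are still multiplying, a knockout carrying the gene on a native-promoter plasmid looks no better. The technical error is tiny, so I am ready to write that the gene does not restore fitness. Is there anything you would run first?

Yes, I would run later harvests. Droplet counting tells you precisely what is there on day 4, but plasmid rescue may not develop until well after the population stops expanding.

Use viable wild-type counts to locate rapid growth, early plateau and late plateau, probably near days 4, 7 and 14. Declare the last your deciding sample before you start. At each, collect both the knockout and complemented competitions, begun 1:1 with wild type, in triplicate across three experiments.

Divide the test-tag/wild-type-tag ratio in each extract by that in the inoculum, and take logs. Rescue requires the complemented strain to beat a knockout that is still below zero. It is partial if the complemented value also stays below zero, and plausibly complete if its confidence interval sits tightly around zero.

Add an empty-vector competition, and plate some tissue to check plasmid retention and live ratios, since PCR also counts DNA from dead cells. Only a little evidence supports these particular dates, so let your own series show whether and when rescue appears.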